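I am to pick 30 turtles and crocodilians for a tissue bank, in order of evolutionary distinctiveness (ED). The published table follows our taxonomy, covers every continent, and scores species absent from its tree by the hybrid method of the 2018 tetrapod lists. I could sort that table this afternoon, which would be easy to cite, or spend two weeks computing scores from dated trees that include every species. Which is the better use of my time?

One column here holds both calculations and predictions. A predictor earns its reputation on particular cases, and can go astray on cases unlike them. I'm reminded of antibodies delivered to macaques by gene therapy: experience with HIV antibodies can exaggerate the risk that others will be rejected, possibly because the HIV ones are unusually mutated.

The hybrid's reputation rests on species dropped from trees at random, for which it is nearly unbiased on average, whereas genus means run high and sharing relatives' ED runs low. But species nobody has sequenced may not be a random lot. Perhaps that is why many hybrid turtle scores look inflated while tree-derived ones hold up. Sorting could give freezer space to the wrong animals.

I'll take the two weeks, since imputed and tree-derived scores shouldn't compete as equals. Keeping the molecular topology fixed, I'll confine each missing species to its genus or family, sample complete dated trees, and rank by median fair-proportion ED, noting how often each species reaches the top 30. Because labs disagree about the hybrid, I'll also check median log(old/new) separately for the two kinds of score.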